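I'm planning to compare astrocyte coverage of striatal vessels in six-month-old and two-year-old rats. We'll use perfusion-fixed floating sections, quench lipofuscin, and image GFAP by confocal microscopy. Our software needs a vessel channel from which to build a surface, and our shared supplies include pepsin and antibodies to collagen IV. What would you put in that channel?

Autofluorescence is the usual headache in old brains, but you're already quenching it.

Consider instead what lies between your probe and its target. Reagents applied from outside tend to underreport whatever is hardest to reach. In chromosome mapping, for instance, the enzyme MboI digests DNA poorly in thick fixed sections, possibly because it struggles to diffuse inward.

Astrocyte wrapping might similarly impede a collagen antibody, although that explanation is untested. You would lose your best-covered vessels, underestimate coverage, and perhaps flatten an age difference.

The staining gaps themselves do occur: GFAP-heavy segments in healthy adult rats often show little collagen IV, even with pepsin. Fill the channel with an independent label, such as a cold-perfused fluorescent dextran–acrylamide cast. Support for it is limited to mice, where tomato lectin can leave vessels unmarked and fluorescent gelatin can diminish GFAP-positive area. At both ages, check that your label is unbroken through dense GFAP and that GFAP staining matches conventionally fixed controls. Never use GFAP to patch the vessel surface.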